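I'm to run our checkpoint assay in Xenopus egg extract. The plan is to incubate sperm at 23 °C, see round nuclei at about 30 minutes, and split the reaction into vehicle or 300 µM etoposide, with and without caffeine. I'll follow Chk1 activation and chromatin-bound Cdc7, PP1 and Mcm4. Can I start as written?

I'll be reading a drug's effect as one pathway's effect, which fails if it also upsets another process feeding the same signal. Etoposide can do that by trapping topoisomerase II on decondensing sperm, stunting nuclei and reducing Cdc7 without the checkpoint. That shortage probably lets checkpoint-recruited PP1 strip Mcm4 of phosphate. Labs report mixed results, so I'd check for it in any time-zero protocol.

But it requires drug during assembly, and my nuclei will have formed before the split. Addition at 30 minutes is already the right timing. Mcm4 may well stay hyperphosphorylated, with Cdc7 in excess, and Chk1 will tell me whether the checkpoint is on. I'll run it unchanged.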